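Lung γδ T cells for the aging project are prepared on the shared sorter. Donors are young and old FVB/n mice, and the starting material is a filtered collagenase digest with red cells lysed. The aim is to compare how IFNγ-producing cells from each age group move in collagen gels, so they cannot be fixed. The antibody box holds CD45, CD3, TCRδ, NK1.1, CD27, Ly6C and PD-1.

1. Combine digests within each age group. A lung supplies only about 5,000 sorted γδ T cells, and most lack CD27.
2. Identify viable single lymphocytes bearing CD45, CD3 and TCRδ to exclude other lineages.
3. **Sort all CD27⁺ cells, leaving NK1.1 ungated.** Although NK1.1 accompanies IFNγ bias in C57BL/6J, it favors IL-17-biased CD27⁻ cells in our strain. Used alone, it would probably deliver mainly those cells, particularly Vγ6⁺ ones. Added after CD27, it costs yield for no proven gain.
4. Use a control lacking only the CD27 antibody to locate the boundary, and save the negative fraction for comparison.
5. Check that few collected cells are CD3-bright and PD-1-high, as that profile suggests Vγ6⁺ contamination.
6. On the first run, display NK1.1 against CD27 at both ages, ideally alongside C57BL/6J lung, because the supporting evidence is still slim.
7. Treat spare kept and rejected cells with PMA, ionomycin and brefeldin A for three hours, then stain for IFNγ and IL-17A. Surface gates only enrich, and additions such as Ly6C must justify their losses in this test.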